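If you saw a catalytically dead enzyme collecting on damaged mitochondria, you would assume, as any microscopist might, that it needs no catalysis to collect there. With Parkin you'd be wrong. A self-associating tag such as GST restores the mutant's accumulation, probably because the molecules arrive together and hold on better.

Now take a light-driven pump, tested in frog egg cells. Fuse a tag directly to its C terminus and its current can disappear, perhaps from obstruction, perhaps from poor delivery to the membrane. So one tag conceals a defect and another manufactures one, and both do it by changing the molecule under study.

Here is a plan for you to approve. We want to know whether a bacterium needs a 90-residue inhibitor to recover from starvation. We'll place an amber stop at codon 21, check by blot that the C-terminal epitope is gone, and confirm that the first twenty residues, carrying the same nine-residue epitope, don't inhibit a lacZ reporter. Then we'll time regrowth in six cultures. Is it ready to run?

Ask which of those checks examines what the mutant really makes. The blot can't, because translation stops before the epitope. The reporter assay uses twenty-nine residues where the cell has twenty. Parkin warns you that a tag can reverse your verdict on a mutant, and the pump shows the direction to fear here. A working fragment would be scored dead, and normal recovery would persuade you that the inhibitor doesn't matter.

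And a twenty-residue fragment apparently can inhibit fully, yet fail with a small tag. We don't know why or how often, since the evidence is from one protein, but it means that these checks cannot establish a null. So amend the plan. Build a comparator with a stop at codon 2, making sure that no downstream in-frame start yields a product. Assay it beside wild type, an empty control and the codon-21 allele with nothing attached. Then time recovery in the strain that makes no peptide.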